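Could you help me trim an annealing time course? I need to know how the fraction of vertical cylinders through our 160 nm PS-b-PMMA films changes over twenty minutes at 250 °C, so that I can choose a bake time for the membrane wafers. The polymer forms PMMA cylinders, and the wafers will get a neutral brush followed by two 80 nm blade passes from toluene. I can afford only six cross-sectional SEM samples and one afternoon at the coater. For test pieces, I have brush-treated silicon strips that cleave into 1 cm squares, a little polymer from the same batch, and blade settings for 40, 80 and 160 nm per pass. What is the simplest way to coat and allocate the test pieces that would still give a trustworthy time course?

My first thought is to coat one strip in a single 160 nm pass, cleave it and bake the squares for different times. The polymer, brush and nominal thickness would match the wafers. But would a smooth curve from those pieces describe a film made in two passes?

Toluene in the second pass will swell or redissolve the first layer. If it dissolves completely, the two routes might give much the same film. If it does so only partly, it could leave a different thickness or a buried region where misoriented cylinders nucleate. Nothing stated tells me which happens.

Wouldn't 250 °C erase that history? Residual solvent should leave quickly, but a microphase-separated film can retain misoriented grains well above its glass transition. I also need the rate of ordering, which can depend on the starting structure even when the endpoint is identical. A single pass could therefore suggest the wrong bake time. A 40 or 80 nm film is a poorer substitute still, because its interfaces control more of its depth.

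I could compare one pass with two, but that leaves only three times for each, just to validate a shortcut that saves a few minutes. The second pass uses about the same total polymer and no extra SEM samples. Nor can I substitute top views, since vertical cylinders at the surface can hide lying ones beneath.

So I would coat one brush-treated strip with two 80 nm passes, using the wafers' solution, drying interval and blade settings. I would cleave six squares from its uniform middle and bake one each for 1, 2, 4, 8, 14 and 20 minutes, with the heating arrangement and atmosphere intended for the wafers, then cool them promptly on a metal block. On each cross-section, I would score the fraction of cylinders spanning the full thickness over several separated fields, and choose the earliest time that sits securely on the plateau.

I expect an early rise followed by leveling off, though I am only moderately sure it will plateau within twenty minutes. I am much surer that copying the two-pass coating makes the best use of your six samples.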